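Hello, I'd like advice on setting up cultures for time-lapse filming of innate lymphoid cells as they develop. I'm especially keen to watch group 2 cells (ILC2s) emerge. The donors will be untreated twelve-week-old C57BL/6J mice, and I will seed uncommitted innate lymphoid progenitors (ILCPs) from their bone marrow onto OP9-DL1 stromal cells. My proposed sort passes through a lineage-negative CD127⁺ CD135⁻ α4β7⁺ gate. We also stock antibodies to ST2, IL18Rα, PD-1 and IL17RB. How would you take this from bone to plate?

A hasty answer would see "ILC2" in your message and wrongly tell you to remove the α4β7 gate. That advice belongs to experiments that collect or count late ILC2 precursors. In resting adult C57BL/6J marrow, those cells have little of the integrin α4β7 on their surface, so requiring it loses some of them. You will be seeding ILCPs, which in the same marrow are α4β7-high. Whatever their descendants do with the integrin in the dish cannot affect which cells you collected. Your gate suits the job, and I would proceed as follows.

1. Prepare the OP9-DL1 layer ahead of the sort. Treat it with mitomycin C to stop it dividing, and wash the drug out thoroughly.
2. Flush the marrow into cold buffer, filter it and stain it, with your usual cytometry controls.
3. Gate live single cells. Remove other lineages by rejecting anything positive for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
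4. Take the CD127⁺ CD135⁻ α4β7⁺ population, just as you proposed.
5. Within it, keep ST2⁻ IL18Rα⁺ cells. ST2 is the marker to use for removing existing ILC2s, since CD25 misses about one in twenty ST2⁺ ILC2s in this marrow.
6. Collect the PD-1⁺ IL17RB⁻ cells, which are your ILCPs. Leave behind the double-positive cells, which are early ILC2 precursors, and the PD-1⁻ IL17RB⁺ cells, which are late ones.
7. Seed the ILCPs onto the stroma in medium containing IL-7 at 20 ng/ml and stem cell factor at 50 ng/ml, and film them over five days of culture.

Book the sorter and run it with the α4β7⁺ gate in place.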